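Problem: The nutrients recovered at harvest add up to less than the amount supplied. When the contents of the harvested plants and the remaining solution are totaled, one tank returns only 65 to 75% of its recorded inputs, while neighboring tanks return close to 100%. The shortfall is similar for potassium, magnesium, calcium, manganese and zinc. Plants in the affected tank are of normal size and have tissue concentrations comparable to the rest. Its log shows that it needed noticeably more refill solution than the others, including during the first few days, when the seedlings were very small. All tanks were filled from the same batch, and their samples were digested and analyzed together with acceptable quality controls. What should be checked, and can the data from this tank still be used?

Check for a leak first. Similar losses of five chemically different elements point to whole solution escaping, and the extra refills began before the seedlings could have used much water. Evaporation would leave the nutrients behind.

Run the tank and a neighbor covered, without plants, for 24 to 48 hours, with levels marked and dry paper under the fittings. Repeat with pumps and aeration off. A drop in both tests suggests a crack or bad seal, while a drop only during operation suggests plumbing, spray or splashing. If the level holds, look for overflow or siphoning at refills, then check the refill measure and log for overstated volumes. Repair and retest before replanting.

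You can also check from existing records. Multiply the extra refill volume, relative to the neighbors, by the tank's average concentration of each element. If that roughly matches the missing amounts, solution loss explains the gap.

The biomass, tissue concentrations and uptake calculated from them are probably usable, provided solution concentrations stayed comparable to the other tanks. Take more care if nutrient depletion or limited supply was a treatment, because extra refills would have altered it. Exclude this tank from mass balances, use efficiency and uptake calculated from solution depletion. Report the fault, and show the remaining results with and without the tank.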